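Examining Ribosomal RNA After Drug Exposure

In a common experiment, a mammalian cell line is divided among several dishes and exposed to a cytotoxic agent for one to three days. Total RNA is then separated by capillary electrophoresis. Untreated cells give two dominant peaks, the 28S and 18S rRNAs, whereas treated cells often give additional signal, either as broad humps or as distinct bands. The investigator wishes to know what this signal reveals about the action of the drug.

Test the experimental cultures for Mycoplasma by PCR whenever treatment yields a few sharp extra bands, and propose no mechanism until the result is known. Intuition suggests that sharp bands reflect precise cleavage and smears reflect careless extraction. However, the usual chemotherapy response in uninfected cells is diffuse signal between the main peaks and below 18S. Infection can convert it into a tidy pattern, although how this happens, and in how many lines, remains unsettled.

Ordinary controls do not expose the problem. Dishes seeded from one stock share its contaminants, and an infected culture may give a normal trace when untreated.

After a positive test, repeat the experiment in clean cells or in cured cells that have been retested. A change to diffuse fragments points to infection. Bands that remain in clean cells merit study, since apoptosis and antiviral responses can also generate discrete products.

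To evaluate a smear, process untreated dishes together with a dose and time series. Handling damage is unlikely if the controls are intact and the smear increases with exposure.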